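A score that responds to two things can flatter a group for having the wrong one. That's my note from today's reading.

Bacteria are often ranked for surfactant activity by the halo around colonies on oil-misted agar. But halo width also reflects how far the molecules travel. A strain with a smaller halo can yield the most active extract, probably because its poorly soluble peptides stay put.

Disease genes, likewise, look distinctive in interaction networks when set against random genes. Some of that comes from their concentration in functions that have unusual connections anyway, and function-matched controls usually shrink the difference. Both rankings carry a passenger. Now for my own job.

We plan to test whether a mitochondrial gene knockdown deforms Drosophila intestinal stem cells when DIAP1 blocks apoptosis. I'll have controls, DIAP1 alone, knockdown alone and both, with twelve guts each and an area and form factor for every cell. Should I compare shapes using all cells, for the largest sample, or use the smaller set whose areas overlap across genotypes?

Area could ride along in my shape score as mobility does in halos and function does in connectivity. With all cells included, extra large cells could imitate a persistent defect, and a shortage of them could imitate rescue.

That risk is real here: DIAP1 itself can enlarge these cells, and larger ones are more convoluted whatever their genotype. I'll take the second route. First I'll compare areas, since only enlargement exceeding DIAP1 alone supports an apoptosis-independent size effect. Then, within a shared range where sizes really are similar, I'll test gut medians of form factor for the combination against each single treatment. I'll vary the cutoffs and report cell counts and unadjusted results too.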